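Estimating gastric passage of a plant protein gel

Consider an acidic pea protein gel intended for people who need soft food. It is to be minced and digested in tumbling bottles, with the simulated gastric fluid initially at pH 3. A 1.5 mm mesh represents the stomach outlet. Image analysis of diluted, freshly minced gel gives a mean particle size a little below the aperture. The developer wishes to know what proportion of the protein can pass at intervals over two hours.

An image of diluted mince records fragments before digestion, whereas a sieve acts on whatever is present in the digest. The two can disagree. Whey gel set at pH 3 looks mostly fine enough for this mesh, yet about a fifth of its nitrogen is retained from 30 to 90 minutes of tumbling. Whey gel set at pH 5, with a similar mean size, passes completely. The effect is established for 15% heat-set whey isolate tumbled at 20 rpm. Pea gel may or may not share it, so its passage must be checked directly.

Begin by noting what the images predict and determining the nitrogen in the fresh mince. Prepare duplicate digests for each time, with a blank of enzyme and fluids. Include early times, because in whey the discrepancy disappears by 120 minutes. Sieve each digest and rinse it with the same small quantity of water. Weigh filtrate aliquots without delay, since evaporation slightly inflates the result, and assay their nitrogen. Then calculate:

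Passage (%) = 100 × (F − B) / M

Here F is the nitrogen in the whole filtrate, B is that in the blank, and M is that in the mince added. Compare the result with the prediction at every time.

A shortfall does not reveal its own cause. Fragments may be sticking together, or the mean may conceal oversized pieces that erode slowly. The first thing to try is photographing undisturbed digesta in its own fluid and sizing each clump as a single object. This is not a proven improvement and also needs checking against the sieve. Passage after gentle dispersal points towards clumps, although handling can fracture brittle pieces as well.

To learn whether retention depends on the method, repeat the digestion with a reciprocating probe and gradual acidification towards pH 2. Fuller passage would not show greater realism. Passage also doesn't measure proteolysis, which requires a separate assay of free amino groups.

If images and sieve agree for the pea gel, use images for those conditions and times. If they do not, give the developer the sieve result with the digestion method.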